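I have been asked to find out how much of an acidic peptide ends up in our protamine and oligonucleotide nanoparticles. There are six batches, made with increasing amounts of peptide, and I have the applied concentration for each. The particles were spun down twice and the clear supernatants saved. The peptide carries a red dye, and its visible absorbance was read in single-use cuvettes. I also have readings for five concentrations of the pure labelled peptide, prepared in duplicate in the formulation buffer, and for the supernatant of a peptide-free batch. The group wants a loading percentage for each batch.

Pure standards alongside supernatants with leftover protamine make me pause. In reversed-phase HPLC, part of an acidic peptide can stay in the system and elute with the next injection, especially when protamine is scarce. Pure standards then give too little signal, so free peptide is overstated and loading understated. In that setting I would add the same protamine concentration to standards and separated supernatants, starting at 75 µg/mL, and check for carry-over.

These readings, though, were taken in single-use cuvettes. There is no injector or column to hold peptide back, and nothing passes from one sample to the next. The reason for adding protamine is absent, so I will use the ordinary calibration.

1. I will subtract the buffer reading from the standards and the peptide-free supernatant reading from the samples.
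2. I will plot the absorbance of the standards against concentration, see that the duplicates agree, and fit a straight line.
3. I will confirm that every supernatant lies within the calibrated range. Any that reads above it gets diluted in formulation buffer and read again.
4. I will convert each reading to free peptide by subtracting the intercept and dividing by the slope, then multiply by any dilution factor.
5. I will calculate loading (%) as 100 × (1 − supernatant concentration / total applied concentration), with the applied concentration referring to the final volume of the particle mixture.
6. I will report the six percentages next to their applied concentrations, noting that they were obtained by difference from unbound peptide.

The standards I was given suit this measurement, and I can start on the calculation now.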